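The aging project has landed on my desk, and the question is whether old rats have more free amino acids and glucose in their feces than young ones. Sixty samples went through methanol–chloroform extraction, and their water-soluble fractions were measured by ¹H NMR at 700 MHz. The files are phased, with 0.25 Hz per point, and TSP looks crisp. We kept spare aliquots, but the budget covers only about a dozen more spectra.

My instinct is to integrate against TSP, but a window collects everything inside it. Its area is the real peak plus average background height times window width. Fecal extracts can keep a broad hump, probably from macromolecules, even with crisp TSP. If old rats have more hump, I could report amino acids they don't have. A straight baseline won't follow that shape, and neither rescaling nor a longer relaxation delay will remove it.

I'll begin by plotting all sixty at identical scale, zooming in on 1–5 ppm, and testing the gaps between peaks for an age difference. Flat, matching traces would let me skip correction.

If they fan out, I need to see what a clean baseline looks like. I'll take four matched aliquots per age and pass them through 3 kDa filters, prerinsed ten times against glycerol, at 14,000 × g and 4 °C for 30 minutes.

Next comes local-minimum subtraction on the original files. A starting width of 175 Hz gives n = 175/0.25 = 700 points. For spectrum y, I'll compute z(i) = y(i) − min[y(i−n), …, y(i+n)], then take away the average of the first sixteenth of z, making sure that stretch is empty.

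Choosing the width matters most, because going too narrow cuts into peaks and going too wide spares the hump. I'll also try 125, 225 and 300 Hz, pick the closest match to my filtered baselines, and use it for both ages.

Then I'll mask the water region, which this operation widens, check that the fan has closed, and integrate again. Comparing old and new areas will indicate the bias. I'll believe an age effect only if adjacent widths and the filtered aliquots support it.

Support for this correction is mostly visual, and it cannot recover extraction losses. Fitted sugars can even rise afterward, so my remaining spectra will go toward standard additions of glucose and the key amino acids.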